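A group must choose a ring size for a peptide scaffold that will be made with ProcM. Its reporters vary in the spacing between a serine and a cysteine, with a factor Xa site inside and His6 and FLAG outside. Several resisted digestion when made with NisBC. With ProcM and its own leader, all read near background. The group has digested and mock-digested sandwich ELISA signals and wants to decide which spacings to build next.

Begin with what generates the signal. Let N peptides be captured by one tag, each contributing signal k through the other. After blank subtraction, mock digestion gives M = kN. Complete digestion releases the detected tag unless a thioether bridges the cut. If a fraction f is bridged, the digested signal is D = kNf. Thus percent resistance, 100D/M, ideally equals 100f.

The detection factor k cancels, which makes the choice of tag seem irrelevant. However, f was set earlier, when the enzyme encountered a substrate containing those tags. It depends jointly on enzyme, ring and tags. Highly charged FLAG can permit a large f with NisBC and an undetectable f with ProcM, despite the correct leader. Varying the spacing while retaining FLAG may simply repeat that failure.

It follows that the tag should be varied first. Substitute the more neutral HA, remeasure 100D/M against enzyme-free and alanine controls, and rank spacings only once resistance exceeds background. The evidence for rescue is limited and does not isolate charge, so keep a FLAG counterpart for comparison.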